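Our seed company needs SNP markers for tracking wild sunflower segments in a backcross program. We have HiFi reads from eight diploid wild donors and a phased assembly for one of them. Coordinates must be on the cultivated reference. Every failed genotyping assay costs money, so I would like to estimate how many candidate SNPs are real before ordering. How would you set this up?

The natural first move is to map with Winnowmap2 and pick deeply covered SNPs with top mapping scores. However, wild donors probably carry plenty of sequence absent from the cultivated genome. Reads from it can map convincingly to related repeats, yielding false markers even within trusted regions.

Make minimap2 your default. Although the aligners are comparable in humans, Winnowmap2 tends toward lower F1 in divergent plants. The evidence is narrow, so check both in sunflower.

Align your two assembled haplotypes to the reference with minimap2 asm20, keep regions that are one-to-one in both, and verify the resulting truth variants against read k-mers. This truth set may somewhat favor minimap2. Call diploid SNPs with HaplotypeCaller, discard those below 2 in quality by depth, and measure precision and recall. Precision estimates your share of real candidates.

Now simulate that donor's reads at 10-fold and 30-fold. Compare the full set against reads sourced more than half from the kept regions. If the subset regains precision and holds it at higher depth, misplaced reads are to blame. Try stricter masks, and remeasure before ordering assays.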